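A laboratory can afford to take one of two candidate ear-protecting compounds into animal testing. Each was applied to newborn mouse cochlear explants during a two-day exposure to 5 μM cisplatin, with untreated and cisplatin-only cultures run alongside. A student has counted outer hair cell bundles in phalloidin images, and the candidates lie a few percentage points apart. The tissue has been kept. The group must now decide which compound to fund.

Question 1. Most people would first rank the compounds by bundle count. Why might that pick the wrong one?

Answer: Cisplatin can decapitate hair cells, so some bundles have nothing beneath them. This affects on the order of 7% of cells, enough to reverse a close ranking if one compound preserves bodies better than the other.

Question 2. What should the funding decision rest on?

Answer: It should rest on cells having both a bundle and a body. Restain every group for myosin VIIa, image equal lengths at matched locations in depth, and verify each connection in single planes. Rank by 100 × mean verified count with the compound / mean verified count in untreated cultures, taking variation between explants into account. Note bundleless bodies separately.

Question 3. Would any shortcut be acceptable?

Answer: Had the damaging drug been gentamicin at this dose and duration, bundles would serve, since only about 2% of cells are decapitated. A flat deduction for cisplatin would not help. The rate is poorly pinned down, and only measuring it in each group can reveal a changed ranking.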